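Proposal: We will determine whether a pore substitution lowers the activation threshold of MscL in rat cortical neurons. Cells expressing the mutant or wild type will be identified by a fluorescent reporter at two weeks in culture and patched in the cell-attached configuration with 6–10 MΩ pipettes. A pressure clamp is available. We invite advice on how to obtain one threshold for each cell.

Review: Asking for one threshold assumes that the preparation stays the same while it is tested. Yet where force passes through a structure that can loosen, the share reaching the detector may grow from trial to trial. The freshest reading can then be the least informative about the detector itself.

The neuron's cytoskeleton probably restrains the patch in this way at first. An early score can nearly double a sensitive channel's apparent threshold, and the applicants could wrongly declare their substitution neutral.

They should build the comparison on full responses, which often replace the initial partial ones after repeated suction and can reveal a difference that partial responses conceal. I recommend ramping to about 150 mmHg, continuing through flickers, and releasing until baseline returns. Ten cycles is a sensible start, though no optimum is known. An assessor unaware of variant and pressure should distinguish small bursts from the larger, smoother full currents that end abruptly on release. Threshold is the pressure at the first evoked current or clear change in slope. Each cell's value should be the mean of its full sweeps alone, since pooling the classes would dilute the effect.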